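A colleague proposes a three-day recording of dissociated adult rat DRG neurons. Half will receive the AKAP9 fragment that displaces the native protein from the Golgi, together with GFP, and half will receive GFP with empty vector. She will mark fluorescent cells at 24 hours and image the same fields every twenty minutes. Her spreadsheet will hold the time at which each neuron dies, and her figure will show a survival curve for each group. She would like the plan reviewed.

The design fits the question. Long movies with this fragment go wrong when the aim is to measure something like axon initiation, because it reduces long-term viability in these neurons and dying cells get read as cells that cannot grow. Here the time of death is the measurement. Each cell lost supplies a data point, and swapping in a knockout would answer a different question.

The usual care is enough. She should match total DNA and illumination, define death before viewing the movies, and score with group identities hidden. Neurons still alive at the last frame, or lost from the field, should be censored at their last sighting. Staining sister coverslips for AKAP9 and GM130 will confirm displacement.

The curves will show whether and when fragment-expressing cells die in excess of controls. They cannot distinguish harm from the fragment itself from harm due to losing Golgi AKAP9, so her write-up should describe timing without assigning a cause. I recommend running the experiment as proposed.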